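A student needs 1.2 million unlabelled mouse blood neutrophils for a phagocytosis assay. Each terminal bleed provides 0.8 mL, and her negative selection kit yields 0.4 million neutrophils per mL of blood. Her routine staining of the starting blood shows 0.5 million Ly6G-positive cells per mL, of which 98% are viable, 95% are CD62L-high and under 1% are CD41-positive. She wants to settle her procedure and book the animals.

Question 1. The usual approach is to isolate from untreated donors, which can lose many neutrophils. When does that happen, and does it apply here?

Answer. It happens when neutrophils carry bound platelets, as they often do in mouse blood. The aggregates are probably discarded during selection, and slow spins remove only free platelets. Depleting the donors' platelets before bleeding can then improve yield. Here, however, under 1% of neutrophils carry the platelet marker CD41. That figure comes from the starting blood, before selection could have removed any aggregates, so there is almost nothing for depletion to rescue. Her recovery agrees, since 0.4 million purified cells divided by 0.5 million starting cells is 80%.

Question 2. How should she prepare the cells?

Answer. She should go ahead with untreated donors under her approved animal protocol. First, she bleeds each mouse terminally into her usual anticoagulant and records the volume. Second, she counts neutrophils in an aliquot and repeats her routine stain. Third, she runs the kit as directed and counts the product. Fourth, she checks purity and viability, along with CD62L and CD11b for signs of activation. Finally, she divides purified neutrophils by blood volume to obtain yield, and by starting neutrophils to obtain recovery. An antibody injection would add a procedure and a bleeding risk with no expected benefit.

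Question 3. How many mice should she book?

Answer. The number of donors equals the cells required divided by the product of yield and blood volume per mouse. Each animal supplies 0.4 million × 0.8 = 0.32 million cells. Dividing 1.2 million by 0.32 million gives 3.75, so she needs four mice. She would reconsider the procedure only if later bleeds showed frequent CD41-positive neutrophils together with falling recovery.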